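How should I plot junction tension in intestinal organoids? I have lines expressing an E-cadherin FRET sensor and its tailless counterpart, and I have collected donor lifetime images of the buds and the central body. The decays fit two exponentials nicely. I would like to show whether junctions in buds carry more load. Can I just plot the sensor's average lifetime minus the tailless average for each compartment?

Two things need attention before you make that plot.

Your faster exponential is probably autofluorescence, so averaging it in makes any compartment with more background look slacker. Estimate its lifetime from the entire field, accounting for the instrument response. Lock both, then refit each junction's pooled photons for the two amplitudes and the signal lifetime. Plot that last quantity.

Next, find out whether tailless really provides a baseline. Such controls generally have more FRET and shorter lifetimes, including for E-cadherin in frog embryos. Yet two nuclear envelope sensors run backwards in mouse embryos. That exception is thinly documented, but you can test your lines directly.

Add a donor-only line, which should give the longest lifetime. Check that tailless reaches junctions, reads alike in bud and body, and averages below the sensor. Inhibit Rho-kinase alongside a vehicle control, expecting the sensor to fall towards tailless. Also stretch the organoids and examine both mean and spread.

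If tailless reads higher, don't infer compression. A force-responsive sensor can still be compared with itself between compartments, across independent cultures.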